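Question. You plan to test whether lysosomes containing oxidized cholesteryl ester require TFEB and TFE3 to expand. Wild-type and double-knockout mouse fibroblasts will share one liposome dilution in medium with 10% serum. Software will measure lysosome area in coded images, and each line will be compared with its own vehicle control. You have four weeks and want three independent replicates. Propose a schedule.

Model answer. Different starting lysosome sizes are the obvious worry, but each line's own vehicle control accounts for those.

Less obvious is that nothing tests what the mutant is supposed to have retained. A component often supports more than one process, so its removal can produce a defect larger than the process under study explains. Replacing the segment that holds trypsin inactive, for example, also lowers enzyme yield, possibly through poorer folding, and the replacement activation site looks worse than it is.

The untested function here is internalization. If it is weakened, all three replicates could agree and still overstate the requirement for these factors in expansion.

Double-knockout fibroblasts can draw less from the medium despite being fed, with lower dextran accumulation and no detectable cholesterol gain from liposomes. Their seeming protection may reflect poor delivery. This is not a consistent finding between laboratories, so the schedule must begin by checking it.

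Spend week one on a dose and time grid, measuring treated minus vehicle cholesterol per milligram of protein in washed cells. Choose concentrations that equalize this load without vehicle toxicity. Run one replicate in each remaining week, remeasuring load and keeping an equal-dose arm. If no concentrations give matching loads, use those weeks to try another delivery route.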